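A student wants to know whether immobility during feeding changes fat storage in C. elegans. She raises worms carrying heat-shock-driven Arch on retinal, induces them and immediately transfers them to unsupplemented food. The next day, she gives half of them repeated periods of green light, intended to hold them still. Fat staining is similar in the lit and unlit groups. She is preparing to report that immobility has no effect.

**Why not simply compare the stained groups?** That assumes the lit worms stopped, and they probably did not. Free retinal seems to become insufficient within about 6 hours, but Arch needs about 12 to work fully.

**What should she change?** She should feed bacteria containing 500 µM retinal for 24 hours after induction. Once loaded, Arch works for at least another day.

**How can she check?** Because these timings are approximate, she should score paralysis directly. If nonresponders stop under light after 3 hours of retinal feeding, missing cofactor is implicated.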